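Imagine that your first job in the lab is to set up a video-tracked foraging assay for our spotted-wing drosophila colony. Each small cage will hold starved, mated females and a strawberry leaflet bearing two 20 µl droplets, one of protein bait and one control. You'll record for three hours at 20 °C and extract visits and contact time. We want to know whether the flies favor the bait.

Now, what goes in the control droplet? Water dries in an hour to an hour and a half, so you might reach for agar and assume that nothing else has changed. But under these conditions, females choosing between the two go to agar at least five times as often and stay over ten times as long in total. That is known for just one laboratory strain, so we'll check ours.

Why do they do it? Perhaps any lasting, moist, visible drop invites inspection, or perhaps agar has a taste or smell. Drying may not be the answer, since the gap seems to appear beforehand, though that hasn't been quantified. Whatever the cause, a real lure such as combi-protec can average about double agar's contact time without clearly separating from it. Please don't read that as equivalence.

First, with no flies present, make sure your agar drops hold their shape for three hours. Start near 12%, because we can't assume weaker gels produce the same behavior.

Next, put the bait beside an equal volume of agar. That's workable, though nobody has shown it to be more truthful than water. Confirm that your system picks up a known preference, such as winter morphs choosing yeast over agar. Success tells you only that you can see strong effects.

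Now comes the part that matters most. Run about eight cages each of agar against water, bait against water, and bait against agar, topping up the water throughout. A clear gap in the first pairing means that your controls can't stand in for each other. Resist subtracting it from the others, because agar's traffic depends on its company. Winter morphs hardly go to it when food is alongside.

Then decide. If the controls draw similar responses, use water and keep it topped up. If agar wins and changes your verdict, report both, and try an inert bead to ask whether any object would do.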